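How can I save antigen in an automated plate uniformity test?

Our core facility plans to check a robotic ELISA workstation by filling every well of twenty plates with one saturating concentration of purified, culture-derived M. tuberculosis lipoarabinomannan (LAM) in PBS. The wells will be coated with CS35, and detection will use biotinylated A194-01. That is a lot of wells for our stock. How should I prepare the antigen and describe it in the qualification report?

Remove its acyl groups with base. A robot runs the same sandwich as a person does, and deacylated LAM saturates it at around one eighth to one tenth of the concentration that untreated stock needs.

Incubate the LAM in 0.25 N NaOH, provisionally for two hours at 37 °C, then neutralize and desalt. Carry a portion through without base, and adjust both to equal recovered carbohydrate. On one CS35 plate, dilute each twofold from 12.5 ng/mL to locate the plateau. Keep the capture antibody even for this quick check, because treated LAM coated onto bare polystyrene gives a much poorer CS35 signal.

Your report can safely say that deacylation lowers the saturating concentration for this pair in buffer, alongside your own values. It can call the uncovering of ester-masked epitopes the likely cause, with aggregate dispersal as an alternative. Presenting unmasking as established would go too far, as would claiming a better detection limit from saturation data.

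Fill the twenty plates with deacylated LAM at a concentration comfortably on its plateau.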